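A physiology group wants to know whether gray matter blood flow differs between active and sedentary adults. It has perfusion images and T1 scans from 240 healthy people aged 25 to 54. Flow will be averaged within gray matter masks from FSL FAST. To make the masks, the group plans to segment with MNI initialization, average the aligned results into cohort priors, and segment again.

Build the priors from prior-free segmentations, warped and averaged within age bands, then resegment with `-A`, `-a` and `-P` so they guide both initialization and final classification.

To see why, write each aligned map as truth plus shared bias plus individual error: mᵢ = tᵢ + b + eᵢ. Averaging gives mean(t) + b + mean(e). More scans shrink the last term but leave b. MNI initialization contributes to b, which then shifts the masks and potentially the flow estimates. Starting without priors removes that contribution. Other errors can remain, so check against held-out manual labels.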